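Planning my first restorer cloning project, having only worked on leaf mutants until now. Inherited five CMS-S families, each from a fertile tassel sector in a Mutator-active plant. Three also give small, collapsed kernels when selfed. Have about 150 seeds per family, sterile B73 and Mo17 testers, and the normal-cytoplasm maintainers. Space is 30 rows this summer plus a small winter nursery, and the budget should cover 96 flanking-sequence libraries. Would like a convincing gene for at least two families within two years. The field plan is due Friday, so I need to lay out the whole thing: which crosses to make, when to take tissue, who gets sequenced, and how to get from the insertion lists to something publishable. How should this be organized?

Build the plan around pollen selection. In CMS-S only restorer-bearing pollen functions, so a sterile tester pollinated by a restored plant gives nearly all carriers, while unlinked Mu insertions reach half. Each cross also selects new restorers, which arise at many loci, so an occasional fertile plant can truly lack yours.

This summer, plant 15 family rows (about 60 seeds per family), ten tester rows and five maintainer rows, staggering the last two groups. Tag seedlings and freeze leaves. At flowering, expect about 50% starch-filled pollen in restored heterozygotes. Nearly 100% suggests a cytoplasmic revertant, which won't transmit fertility through pollen.

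Cross three restored plants per family onto both testers, and pollinate their ears with maintainer for families segregating 1:1. Self others, expecting about half collapsed kernels if the restorer is homozygous lethal.

In winter, sample, score and backcross again. Sequence your best three families, favoring those with kernel phenotypes, using about 20 fertile testcross plants and eight sterile relatives each. Save 12 libraries for parents and repeats. Keep insertions absent from steriles and present in at least 17 of 20 fertiles, adjusting as you genotype, since the exception rate is uncertain. Count absences throughout one father's progeny as one possible event.

Next summer, test candidates by junction PCR on 100 or more progeny. In kernel families, cross confirmed fertile noncarriers with carriers: normal kernels indicate a different restorer, while half collapsed counts against your candidate. Publication needs independent alleles, so order UniformMu stocks immediately once you have candidates, cross them into S cytoplasm and test restoration. Intercross the kernel mutants too, since two families may share a gene. If nothing cosegregates, map the restorer using the Mo17 or B73 backcrosses.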